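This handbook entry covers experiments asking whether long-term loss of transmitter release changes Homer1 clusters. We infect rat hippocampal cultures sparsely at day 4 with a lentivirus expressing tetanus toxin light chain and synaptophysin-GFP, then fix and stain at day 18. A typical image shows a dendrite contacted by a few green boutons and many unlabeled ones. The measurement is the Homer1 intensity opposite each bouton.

The light chain is an enzyme, so even boutons without detectable GFP may have lost VAMP2.

1. Do not assume unlabeled neighbors are active. Silent ones pass any GFP cutoff and shrink the measured difference.
2. Infect sister cultures the same day, equally sparsely, with synaptophysin-GFP alone. This supplies toxin-free controls.
3. Compare synapses at clearly green boutons on GFP-negative dendrites in both groups, so that selection matches.
4. Stain both groups for uncleaved VAMP2, including unlabeled boutons. Evidence for hidden silencing is limited, so check its extent here.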